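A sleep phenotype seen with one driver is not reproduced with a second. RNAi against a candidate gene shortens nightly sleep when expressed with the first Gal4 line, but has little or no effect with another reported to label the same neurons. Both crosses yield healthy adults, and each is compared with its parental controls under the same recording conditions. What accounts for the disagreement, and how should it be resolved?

Most likely, the second driver gives weaker knockdown, or the first acts in additional cells. An RNAi off-target effect is also possible. Resolve it in this order:

1. Cross both drivers to the same nuclear reporter and compare cell numbers, brightness and larval expression, including the ventral nerve cord.
2. Strengthen the second driver with UAS-Dicer-2 (for long hairpins) or two copies, checking knockdown by staining. If sleep shortens, dosage explains the disagreement.
3. Block the first driver in the shared neurons with Gal80. If short sleep persists, other cells are responsible.
4. Confirm with a nonoverlapping RNAi in a matched genetic background.

If the drivers differ mainly in developmental expression, restrict knockdown to adults with temperature-sensitive Gal80. Until then, avoid assigning the phenotype to the shared neurons.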